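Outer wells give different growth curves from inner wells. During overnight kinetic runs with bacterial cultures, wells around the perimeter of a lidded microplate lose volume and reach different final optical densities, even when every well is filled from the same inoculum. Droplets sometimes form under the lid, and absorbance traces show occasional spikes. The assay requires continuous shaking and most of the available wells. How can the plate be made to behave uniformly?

This is an edge effect from evaporation and uneven temperature, and the spikes are most likely lid condensation crossing the light path. The best fix is to replace the lid with an optically clear, gas-permeable sealing film, pressed firmly around every well, and to set the reader's top heater 1 to 2 °C above the bottom if it allows this. Prewarm the plate and medium, and use about 150 µL per well in a 96-well plate so that shaking doesn't splash the film.

Film can limit oxygen, so check that growth remains acceptable. If it doesn't, keep the lid and use a plate with a water-filled perimeter moat, which preserves all the wells. Coat the lid with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry in a sterile hood to prevent fogging. Taping the rim also reduces evaporation.

Test the setup overnight with one culture throughout and a few blanks, weighing the plate before and after. An edge pattern with little weight loss suggests a temperature gradient. Spikes in blanks indicate droplets or bubbles, while spikes only in cultures suggest clumping.

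Spread replicates across edge and inner positions so that any remaining bias doesn't track a treatment. If it is still too large, fill the perimeter with water and split the experiment across two runs.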